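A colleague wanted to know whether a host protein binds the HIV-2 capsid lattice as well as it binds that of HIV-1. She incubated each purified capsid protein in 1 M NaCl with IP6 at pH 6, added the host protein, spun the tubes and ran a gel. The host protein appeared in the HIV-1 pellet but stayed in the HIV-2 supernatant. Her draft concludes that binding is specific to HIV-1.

The conclusion is premature, because the HIV-2 tube probably contained no lattice to bind. She should first look for the capsid band itself in that pellet. HIV-2 capsid protein generally stays unassembled in NaCl, even at 3 M with IP6, whereas 1 M glutamate gets it assembling within minutes.

For the repeat, she should incubate 200 µM capsid protein for an hour at 37 °C in 1 M potassium glutamate, 1 mM IP6 and 50 mM potassium HEPES, pH 7.0. That pH gives cones and tubes. Keeping pH 6, which suits HIV-1 cones, would leave her mostly with spheres.

After confirming ordered particles by electron microscopy, she can add the host protein, spin at 16,000 × g for ten minutes and wash with complete assembly buffer. The gel should show total, supernatant and pellet fractions, including a control without capsid. HIV-1 needs the same buffer and its own grid, since glutamate alters its particle shape.

Laboratories disagree about this salt dependence, so she should verify it with parallel chloride and glutamate reactions.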